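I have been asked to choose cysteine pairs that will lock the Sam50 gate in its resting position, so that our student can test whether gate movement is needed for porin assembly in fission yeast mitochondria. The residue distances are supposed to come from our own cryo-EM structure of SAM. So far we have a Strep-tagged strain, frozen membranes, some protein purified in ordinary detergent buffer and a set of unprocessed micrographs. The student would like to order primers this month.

I should take these distances from single complexes, using 200 mM arginine from solubilization through elution to favor them. SAM in plain detergent buffer can join edge to edge as an inverted dimer with open gates. If I just refined the best-looking particles, I could design every disulfide around an artifact. Throwing those particles away might leave too few for a useful map.

I will classify the existing images first, since an already monomeric sample would spare me the work. Otherwise, I need fresh membranes, because I cannot count on arginine undoing dimers in the old stock.

Working cold, I will bring membranes to roughly 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors. After checking the pH, I will add LMNG to 2% and extract for 1.5 hours. The cleared supernatant goes onto Strep-Tactin. My wash will contain 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN, and adding 2.5 mM desthiobiotin makes the elution buffer. I can leave arginine behind at the sizing column, which runs in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Then I will concentrate the peak to 5–6 mg/mL.

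The evidence for arginine is narrow, so I need a parallel batch without it. Blue-native PAGE of both concentrates will show how far the balance moves, and SDS-PAGE will show whether any subunit is lost. I want the lowest dose that leaves most complexes single.

If arginine disappoints, I will heat our purified protein with other additives from 20 to 95 °C at 1 °C per minute, tracking aggregation and unfolding against buffer and water controls. Anything promising must then pass the same extraction and native gel test.

The primers can wait until I have excluded leftover dimers and modeled an unpaired gate.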